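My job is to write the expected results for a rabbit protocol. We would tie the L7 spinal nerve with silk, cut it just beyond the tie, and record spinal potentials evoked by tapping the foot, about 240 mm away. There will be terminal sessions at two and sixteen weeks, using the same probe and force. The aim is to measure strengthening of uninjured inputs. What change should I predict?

I notice that we're comparing an early and a late time as though the lesion were identical at both. But a cut nerve is living tissue with its cell bodies still attached. Given long enough, it may restore the connection, and that would look much like gradual compensation by its neighbours.

I know that a rat's L5 nerve can slip new axons around a tight ligature, with conduction from the sciatic by two weeks and arrival at the paw by three to four. For rabbit L7, I can only suspect it. Taking 4 mm/day as a rough ceiling, the earliest arrival is about day 60. The two-week session should be clear, but sixteen weeks leaves room for it. So I'd tentatively predict a larger late response, while noting that assigning the whole increase to uninjured inputs could overstate their strengthening.

I'll write the test into the late session. We'll inspect the ligature under the microscope, including its ventral side, where a translucent strand could be missed. We'll record, cut the stump and any regrowth at the old lesion, and record again, allowing that the cut may itself shift spinal excitability. Then we'll check across the L7 dorsal root that sciatic stimulation evokes nothing. Only the response that remains will go down as uninjured input.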